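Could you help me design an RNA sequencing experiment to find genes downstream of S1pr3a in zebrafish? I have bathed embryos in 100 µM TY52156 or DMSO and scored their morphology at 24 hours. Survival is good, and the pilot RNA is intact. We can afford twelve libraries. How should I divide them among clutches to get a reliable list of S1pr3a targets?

Hold the libraries, because you may be profiling S1pr1 blockade. TY52156 targets S1PR3 in mammals, but at your dose it appears selective for zebrafish S1pr1. Other labels mislead too: 50 µM VPC23019 seems to block broadly, and 50 µM JTE013 leaves S1pr2 overexpression unrescued.

Support for these assignments is slim, so first overexpress s1pr1, s1pr2, s1pr3a and s1pr5a individually by one-cell mRNA injection. Give drug or DMSO between 5.5 and 24 hours, then compare the proportions affected. Sequence six clutch-matched pairs only if a treatment rescues s1pr3a embryos alone. Otherwise, profile s1pr3a knockouts.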